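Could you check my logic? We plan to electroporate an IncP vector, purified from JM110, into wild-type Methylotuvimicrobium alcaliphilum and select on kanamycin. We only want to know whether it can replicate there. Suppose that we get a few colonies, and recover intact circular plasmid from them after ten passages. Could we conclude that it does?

Yes. You are moving DNA between species, and the methylation it brings can decide whether it survives, possibly by shielding it from nucleases. JM110 lacks Dam and Dcm, so you may well get nothing. But such a barrier only removes transformants. It could mislead you about an empty plate or an efficiency, but can't sustain a plasmid through ten passages.

This species normally calls for DNA from Dam⁺ Dcm⁺ E. coli, since Dcm⁻ preparations can fail completely, and its native plasmid may separately hinder IncP vectors. Neither could undo the result you describe. If you obtain it, report that the vector replicates, without repeating the work from another host.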